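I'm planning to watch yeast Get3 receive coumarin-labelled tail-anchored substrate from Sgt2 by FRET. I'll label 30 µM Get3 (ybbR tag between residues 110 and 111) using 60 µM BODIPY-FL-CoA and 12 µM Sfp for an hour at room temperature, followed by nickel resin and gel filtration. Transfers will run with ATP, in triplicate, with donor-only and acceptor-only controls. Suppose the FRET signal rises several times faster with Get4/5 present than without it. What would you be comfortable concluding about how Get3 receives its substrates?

The tag and dye deserve attention first, because they sit in the helical region that helps form Get3's substrate-binding groove and could alter closure, ATP turnover or binding. However, the same labelled protein is used with and without Get4/5, so a general impairment affects both rates. To create the result, the modification would have to introduce a severalfold defect that Get4/5 specifically rescues. That is less likely than Get4/5 performing its established role of bringing Sgt2 and Get3 together, although absolute rates could shift.

The labelling mixture also has possible side effects. BODIPY-FL-CoA contains an adenine nucleotide and a hydrophobic dye, so it might associate noncovalently with Get3, while leftover Sfp could continue labelling. Nickel resin and gel filtration should remove most of both, and ATP would outcompete traces at the nucleotide site. Brief resin contact is unlikely to strip much of the cysteine-bound zinc at the dimer interface, and any damaged protein would be shared by both conditions.

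Finally, Get4/5 could change coumarin brightness or bring the dyes together before handover. The donor-only control addresses brightness. Docking through the extended Get4/5 scaffold should give much weaker FRET than binding in the groove, and similar final signals in both conditions would support a common product.

It is reasonable to conclude that Get4/5 accelerates substrate transfer from Sgt2 to Get3 severalfold under these conditions, with slower transfer possible without it. This fits a bridged handover, although the rate increase alone does not separate tethering from priming of Get3, or prove that the substrate is never released into solution.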